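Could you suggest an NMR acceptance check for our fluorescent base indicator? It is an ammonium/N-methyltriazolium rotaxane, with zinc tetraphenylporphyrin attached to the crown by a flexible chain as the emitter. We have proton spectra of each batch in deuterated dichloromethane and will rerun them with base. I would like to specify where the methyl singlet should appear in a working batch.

Your flexibly attached porphyrin can reach the triazolium, so expect the methyl about 0.6 ppm downfield after base. The usual upfield criterion would reject good batches. The protonated dication probably folds tightly, letting the porphyrin shield the vacant station, and shuttling breaks that contact.

Accept batches on the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the ammonium-flanking methylenes (−1.2 ppm). The methyl's direction is better established than its size or cause, so set its tolerance from a batch verified this way.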